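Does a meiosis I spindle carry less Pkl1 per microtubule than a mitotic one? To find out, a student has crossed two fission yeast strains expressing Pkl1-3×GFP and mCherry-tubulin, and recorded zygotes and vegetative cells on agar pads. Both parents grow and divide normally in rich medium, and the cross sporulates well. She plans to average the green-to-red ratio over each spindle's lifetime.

Measure the ratio only in a phase where tagged and untagged spindles agree. A lifetime average equals the sum of each phase's ratio times its share of the time. Despite clean controls, this fusion partly fails in meiosis I, giving a prolonged metaphase with a shorter spindle, then anaphase protrusions. Both ratios and shares can therefore shift, and mitosis cannot cancel the error. Hence compare against untagged cells, phase by phase, in rich-medium mitosis, mating-medium mitosis and meiosis I. If assembly matches, measure one minute before the plateau.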